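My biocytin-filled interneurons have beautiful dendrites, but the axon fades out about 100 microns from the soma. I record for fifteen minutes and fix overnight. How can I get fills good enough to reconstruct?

Most likely the axon is either underfilled or cut, so look at where it ends. A gradual fade suggests too little biocytin or poor reagent penetration, while an abrupt bulb at the slice surface means it was severed. Yours sounds like underfilling, so I'd try this:

1. Use 0.3 to 0.5% biocytin, fully dissolved, and recheck the internal's osmolarity.
2. Hold for 30 to 40 minutes with access below about 25 megaohms.
3. Withdraw slowly until the membrane reseals, then leave the slice in warm, oxygenated ACSF for another 30 to 60 minutes so the label reaches fine branches.
4. Keep your overnight fixation, using fresh 4% paraformaldehyde at 4°C.
5. Incubate in fluorescent streptavidin at 1:500 with 0.5% Triton for 48 hours at 4°C.
6. Mount with a spacer, recorded side up, and image with a high-NA objective, letting the soma saturate so that thin axons show.

If you find cut ends, patch cells at least 50 microns deep in 350 micron slices and adjust the cutting angle. If labeling fades with depth, clear the slice or resection at 60 to 70 microns. ABC with nickel-DAB is a good fallback for the finest collaterals.

Try restaining an existing slice and imaging at higher gain too, as the axon may already be there.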